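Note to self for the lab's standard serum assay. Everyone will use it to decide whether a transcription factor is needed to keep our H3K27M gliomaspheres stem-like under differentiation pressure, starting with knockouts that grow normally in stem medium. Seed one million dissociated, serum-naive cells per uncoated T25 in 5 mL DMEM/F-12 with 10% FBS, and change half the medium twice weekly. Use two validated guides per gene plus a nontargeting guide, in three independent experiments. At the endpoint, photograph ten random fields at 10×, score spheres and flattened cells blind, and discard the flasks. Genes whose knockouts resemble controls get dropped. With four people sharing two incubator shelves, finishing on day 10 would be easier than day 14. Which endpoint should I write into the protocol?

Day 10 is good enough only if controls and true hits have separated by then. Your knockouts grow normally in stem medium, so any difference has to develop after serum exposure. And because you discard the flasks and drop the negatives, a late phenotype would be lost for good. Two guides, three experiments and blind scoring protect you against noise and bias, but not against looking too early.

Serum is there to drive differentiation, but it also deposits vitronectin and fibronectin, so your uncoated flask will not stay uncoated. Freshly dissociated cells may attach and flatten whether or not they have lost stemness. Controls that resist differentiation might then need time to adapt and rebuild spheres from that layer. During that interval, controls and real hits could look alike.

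The endpoint has to fall after that interval, and nothing in your note says that four extra days would get you there. Rebuilding depends on how many cells resist serum, how long they pause and how fast they then divide. Normal growth in stem medium tells you none of those things, so I can see the danger but cannot compute a safe date.

The timescale comes only from experiment, and the evidence for it is still limited. Flattening is followed by two to three weeks of increased death, when the flasks can look finished. Floating spheres then re-emerge in controls and are generally ready to count at four to five weeks, while knockouts of a needed factor may produce none. Day 14 therefore carries much the same risk as day 10.

Write in a five-week endpoint, with blind counts of floating spheres as the deciding measurement, and save space by running smaller batches. Keep up the half changes throughout, recovering suspended cells from the withdrawn medium and returning them. In the first run, photograph the controls weekly to confirm when spheres come back in your lines. Not every line regrows them, and a run whose controls stay flat gives you no grounds to drop a gene.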